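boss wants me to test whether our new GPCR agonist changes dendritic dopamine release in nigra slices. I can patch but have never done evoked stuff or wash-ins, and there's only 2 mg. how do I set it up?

I'd patch nigra compacta dopamine cells and record the evoked D2-IPSC, a slow outward current that reports local dopamine release. Get it stable before opening the compound.

Cut horizontal slices around 220 µm and record at 32 to 35 °C, flowing at 2 mL/min. Look for large cells pacemaking at 1 to 5 Hz. Hold at −60 mV with a potassium methylsulfate internal containing ATP, GTP and 10 mM BAPTA, avoiding cesium, which blocks the current. Add 10 µM NBQX, 50 µM AP5, 100 µM picrotoxin and 300 nM CGP 55845. Put an ACSF-filled stimulating pipette 50 to 100 µm away and give five 0.5 ms pulses at 40 Hz every minute. Expect tens of picoamps peaking within about half a second. Use roughly half-maximal intensity, and practice wash-ins with 1 µM sulpiride, which should abolish the response.

For the experiment, record ten minutes of baseline, ten of drug and fifteen or more of washout. Use one cell per slice, interleave vehicle controls, and drop cells whose series resistance changes over 20%. Eight to ten cells per group from at least four mice is a reasonable start.

Your 2 mg probably goes a long way. At a molecular weight of 400, it makes 500 µL of 10 mM stock, and a 30 mL application at 1 µM uses just 3 µL. Check solubility, dissolve it in the original vial, freeze small aliquots, and keep DMSO at or below 0.1%. Start around ten times the cellular EC50. If potency is low, recirculate 10 mL of bubbled solution.

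A changed IPSC could also mean altered D2 receptor or potassium channel function, so test the compound against dopamine applied by iontophoresis or puff. If that response holds while the IPSC changes, release is the likely target. Watch holding current too, because a Gi-coupled agonist may open the same channels. If it does, imaging a dopamine sensor such as dLight is a good fallback.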